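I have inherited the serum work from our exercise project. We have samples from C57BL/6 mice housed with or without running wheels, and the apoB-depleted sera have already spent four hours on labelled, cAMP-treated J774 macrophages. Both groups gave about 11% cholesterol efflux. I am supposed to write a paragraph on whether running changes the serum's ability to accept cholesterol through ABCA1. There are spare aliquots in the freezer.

Before writing, I need to ask how much of that 11% belongs to ABCA1. With mouse serum I should expect about 1 percentage point, somewhere between 0 and 2. Treating the total as an ABCA1 readout is a habit from human serum that could inflate the share severalfold here. Running could halve this component and leave the totals looking much alike.

So I will thaw the spares and test each for four hours in triplicate on two sets of cells, pretreated for 16-18 hours with or without 0.3 mM cpt-cAMP. Efflux is 100 × medium counts / (medium + cell counts), less the matching serum-free blank. Treated minus untreated gives my ABCA1 proxy. I will keep negative values and compare the groups using one difference per mouse.

The expected range rests on limited evidence, so my own differences will take precedence. Until I have them, my paragraph can say only that total efflux was similar and that the ABCA1 share is unmeasured but probably small.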